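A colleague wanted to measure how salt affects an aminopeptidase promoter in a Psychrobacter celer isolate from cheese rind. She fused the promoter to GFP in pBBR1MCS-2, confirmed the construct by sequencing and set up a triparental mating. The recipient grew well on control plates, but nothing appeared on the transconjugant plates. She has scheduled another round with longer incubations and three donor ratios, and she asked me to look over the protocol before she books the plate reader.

A transconjugant colony requires both that a plasmid enters a cell and that the cell's descendants maintain it. Blank plates cannot tell us which requirement was missed, yet all her proposed changes address entry. Although pBBR1MCS-2 serves in many Proteobacteria, it can fail to replicate in Psychrobacter. If that applies here, every ratio and incubation time will fail.

This is still a hypothesis. The evidence covers few strains, experience varies among laboratories, and the unmodified vector can complement a mutant in at least one strain. Since nothing has been validated in her isolate, I recommend this order of work.

1. Obtain a shuttle with a native Psychrobacter replicon, an E. coli origin, a usable marker and an origin of transfer. This is the most important change, and pPS-BR is a candidate that suits triparental mating.
2. Failing that, amplify the replication gene, promoter and origin from a Psychrobacter plasmid and add them to empty pBBR1MCS-2 without interrupting its functions. Avoid replicons closely related to resident plasmids, because they may be incompatible. A replicon from a large plasmid might help with long inserts, but that advantage is unproven and her fusion is small.
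3. Mate the empty shuttle and empty pBBR1MCS-2 into the cheese isolate in parallel. For each, divide transconjugants by recipients, correcting for dilution. Success with the shuttle alone implicates replication.
4. If both fail, mate the same donors with a known permissive host to confirm transfer. Then investigate selection, restriction barriers and alternative replicons.
5. Purify transconjugants and recover intact plasmid from them.
6. Grow them without antibiotic for the full length of the salt experiment, plate without selection, and determine the fraction of colonies that remain resistant. Plasmid loss could otherwise look like weak promoter activity.

Only then should she move the fusion into the validated backbone and book the reader.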